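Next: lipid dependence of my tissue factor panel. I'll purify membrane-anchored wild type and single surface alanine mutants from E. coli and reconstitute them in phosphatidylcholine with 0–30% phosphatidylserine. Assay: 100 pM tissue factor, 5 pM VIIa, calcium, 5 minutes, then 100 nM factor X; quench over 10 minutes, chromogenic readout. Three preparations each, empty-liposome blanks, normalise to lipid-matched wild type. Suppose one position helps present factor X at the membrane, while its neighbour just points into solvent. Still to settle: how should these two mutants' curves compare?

With VIIa limiting, the rate of Xa formation reflects how much VIIa is bound and how well each complex handles factor X. Phosphatidylserine recruits factor X through its Gla domain, so a richer membrane can partly compensate for a weakened presenting contact.

A wrong assignment could survive the blanks and wild-type normalisation if a mutant were misfolded or bound VIIa poorly. However, single surface alanines rarely unfold this stable ectodomain, and the substrate-contacting region is largely distinct from the main VIIa interface. The twentyfold excess of tissue factor also means that modest losses of active protein should still leave enough to supply 5 pM VIIa. That protection is weakest with little phosphatidylserine, where VIIa binds less tightly, so a tissue factor titration there would confirm the assignment. General damage remains an unlikely explanation.

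The other risk is dividing by a tiny wild-type rate on pure phosphatidylcholine. This could make the 0% ratio unreliable, but should not obscure the trend once rates clear the blank.

The solvent-facing mutant should therefore track wild type, with normalised activity near 1 throughout. The presenting mutant should fall below it, most strongly at low but measurable phosphatidylserine, and climb towards wild type as the content approaches 30%, probably without complete rescue. In raw rates, its curve should be shifted towards higher phosphatidylserine, possibly with a lower plateau.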